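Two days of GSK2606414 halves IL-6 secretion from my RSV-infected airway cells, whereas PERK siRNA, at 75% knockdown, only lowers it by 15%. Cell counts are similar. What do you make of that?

My best bet is that part of the drug's effect is independent of PERK. GSK2606414 also potently inhibits RIPK1, which can contribute to inflammatory cytokine production. It can also partly lower phosphorylation of IRE1α, another IL-6 regulator, by 48 hours in Zika-infected A549 cells, though this may not hold for RSV. However, the 25% of PERK left after knockdown could sustain most of its signaling, so these results alone don't settle it.

I'd run four comparisons in the next infection:

- Measure PERK's band shift and ATF4 or CHOP after drug and siRNA, including a thapsigargin control. If signaling persists after siRNA, incomplete knockdown is plausible. If both suppress it equally, suspect an off-target effect. ATF4 and CHOP can fade while PERK stays phosphorylated, so use them only when infected controls show them. Phospho-eIF2α is less useful because RSV also activates PKR.
- Compare AMG PERK 44, which spares RIPK1, at about 1 to 5 µM with the RIPK1 inhibitor Nec-1s at 10 µM. Whichever reproduces the IL-6 drop points to the target. GSK2656157 won't help, as it also inhibits RIPK1.
- Measure viral RNA or titer, since less infection could mean less IL-6 despite similar cell counts.
- Blot phosphorylated and total IRE1α at 24 and 48 hours, since an early check can miss a drop. If their ratio falls with the drug, titrate it, though no dose may affect PERK alone.

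Collect an earlier sample too, around 12 to 24 hours, for IL-6 mRNA and protein, and check that knockdown lasts the full two days. If the results remain ambiguous, test the drug in PERK knockout cells. Any IL-6 suppression that remains there cannot be through PERK.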